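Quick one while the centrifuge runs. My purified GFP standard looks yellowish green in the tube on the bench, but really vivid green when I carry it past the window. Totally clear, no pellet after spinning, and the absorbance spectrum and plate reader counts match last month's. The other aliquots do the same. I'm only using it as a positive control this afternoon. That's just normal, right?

Yes, that's normal. Daylight is usually much brighter than room lighting and richer in the blue and near-UV light that excites GFP, so by the window the green fluorescence overwhelms the yellowish tint that comes from absorbing blue light.

With a clear solution and unchanged spectrum and counts, it's fine for this afternoon. Just keep it on ice and out of direct sun until you need it.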